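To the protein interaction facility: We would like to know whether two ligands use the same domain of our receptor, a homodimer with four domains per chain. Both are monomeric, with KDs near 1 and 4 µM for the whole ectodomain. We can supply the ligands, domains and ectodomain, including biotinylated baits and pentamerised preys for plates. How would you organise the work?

Reply: Your comparison will rest on what doesn't bind as much as on what does, and those negatives will come from pieces of a dismantled complex. Removing a part from its surroundings can make it invisible to one method without destroying its function. If one ligand lit up a domain on plates and the other lit up none, you might report that the second needs several domains, when both really use the same one.

A homodimer's isolated domain can miss as both plate bait and pentameric prey, yet retain about full affinity in surface plasmon resonance (SPR). We don't know how commonly, or whether the chip helps by allowing pairing or by needing no washes.

We would therefore put all eight domain and ligand combinations through SPR, before anyone builds chimeras or dimers. Send the biotinylated receptor proteins and a tag-only control, which we'll capture at matched molar levels. We'll gel-filter the monomeric ligands just before injection, covering 0.1 to 10 µM for the first and 0.4 to 40 µM for the second. Each ligand will be assigned to a domain only if binding is specific, saturates and approaches its affinity for the immobilised ectodomain.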